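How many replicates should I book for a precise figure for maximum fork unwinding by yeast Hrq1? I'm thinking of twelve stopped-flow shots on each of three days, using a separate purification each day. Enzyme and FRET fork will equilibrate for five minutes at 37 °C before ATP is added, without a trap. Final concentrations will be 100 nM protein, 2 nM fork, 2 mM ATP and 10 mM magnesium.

Variation between preparations is the usual objection, and your three purifications will measure it. All thirty-six shots, though, share one prelude. Repetition reduces scatter, but any influence of an enzyme's treatment before the start is repeated intact.

Your prelude is incubation with DNA, which in Hrq1's case can roughly halve the yield. A fork that stops around 30% may reach around 70% if the protein is incubated with ATP and started with DNA. This remains unexplained, and occurs with purified monomer too. You risk putting narrow error bars on a false maximum.

Keep the three days, but divide each between the two mixing orders. Take six shots as planned, and six after five minutes with ATP and magnesium, with fork in the opposite syringe. Match final concentrations and waiting times, and compare total fitted amplitudes within each preparation. Report two yields, each labelled by order, before suggesting that reannealing or the enzyme itself sets a ceiling.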